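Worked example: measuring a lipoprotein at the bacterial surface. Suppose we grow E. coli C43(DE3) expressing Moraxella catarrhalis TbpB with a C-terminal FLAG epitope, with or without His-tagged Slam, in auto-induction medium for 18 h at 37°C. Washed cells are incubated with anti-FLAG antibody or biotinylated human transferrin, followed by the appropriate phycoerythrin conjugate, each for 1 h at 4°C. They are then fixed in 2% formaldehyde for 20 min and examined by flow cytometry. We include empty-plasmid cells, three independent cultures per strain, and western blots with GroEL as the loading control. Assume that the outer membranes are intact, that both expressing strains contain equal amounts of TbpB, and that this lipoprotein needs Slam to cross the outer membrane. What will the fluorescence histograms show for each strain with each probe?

Let's start with what the probes can reach. An antibody is about 150 kDa and transferrin about 80 kDa, so neither crosses an intact outer membrane, and the phycoerythrin conjugates are larger still. We fix only after staining and washing, so any permeabilisation by formaldehyde comes too late to expose internal protein. Anti-FLAG therefore reports an exposed C-terminus, while transferrin reports exposed TbpB with a folded binding site. With equal total TbpB, a difference between the expressing strains reflects location.

We should ask whether the tag could disturb folding or export. To change our prediction, it would have to block delivery by Slam almost completely, destroy transferrin binding or let the protein bypass Slam. FLAG is only eight residues long and sits at the opposite end of the sequence from the signal peptide and lipid anchor. Transferrin binds the N-terminal lobe, away from the tag. Slam does recognise features of the C-terminal region, so some loss of efficiency is conceivable, but a short flexible extension leaves those features in place and is unlikely to abolish export. It also offers no plausible independent route across the membrane.

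We might also wonder about background binding. Laboratory E. coli has no comparable transferrin receptor, and its endogenous biotinylated protein is cytoplasmic, beyond the reach of streptavidin. The empty-plasmid cells will show us what little sticking remains.

So we expect the empty-plasmid cells to give a single low-fluorescence peak with either probe. Cells with TbpB alone should essentially overlay that peak with both probes, despite a clear TbpB band on the western. Cells with TbpB and Slam should shift clearly to the right with both anti-FLAG and transferrin, showing surface display of functional protein. That distribution may be broad or retain a dim subpopulation because induction varies between cells, and the two probes need not shift by the same amount.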